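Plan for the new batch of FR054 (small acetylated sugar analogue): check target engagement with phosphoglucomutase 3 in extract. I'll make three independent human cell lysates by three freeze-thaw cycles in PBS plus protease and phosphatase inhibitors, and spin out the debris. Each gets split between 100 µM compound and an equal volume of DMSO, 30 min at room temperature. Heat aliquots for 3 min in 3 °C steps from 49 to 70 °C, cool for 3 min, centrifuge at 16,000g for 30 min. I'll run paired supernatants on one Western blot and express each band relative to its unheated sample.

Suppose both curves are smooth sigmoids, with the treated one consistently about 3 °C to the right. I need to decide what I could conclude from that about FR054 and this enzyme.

Could FR054 simply be protecting all proteins from heat precipitation? Sugars can do that, but typically at hundreds of millimolar, and 100 µM is at least a thousandfold lower. The compound is also too small and dilute to coat the bulk lysate protein, so general protection is not a credible source of 3 °C. DMSO is matched, each pair shares a lysate and blot, and normalising to unheated samples removes differences in starting amount. A consistent shift across three lysates therefore reflects real stabilisation. I could conclude that FR054, or a product formed from it in the lysate, engages and stabilises phosphoglucomutase 3 in extract at 100 µM.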